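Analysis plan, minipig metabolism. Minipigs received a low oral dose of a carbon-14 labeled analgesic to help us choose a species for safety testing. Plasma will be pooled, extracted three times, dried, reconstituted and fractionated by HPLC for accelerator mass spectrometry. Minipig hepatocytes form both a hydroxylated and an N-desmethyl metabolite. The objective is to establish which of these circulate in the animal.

The natural first move is to check radioactivity recovery and list the peaks. However, a hydroxylated metabolite can decompose to the N-desmethyl compound during this long workup while keeping its label, leaving recovery high and the profile believable.

We will therefore freeze separate aliquots before pooling. Before finalizing the list, we will give them one cold protein precipitation, without drying, and promptly run high-resolution LC-MS beside the processed extract. A metabolite found only in fresh aliquots will be listed as circulating but unquantified, and its product's peak as possibly containing both.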